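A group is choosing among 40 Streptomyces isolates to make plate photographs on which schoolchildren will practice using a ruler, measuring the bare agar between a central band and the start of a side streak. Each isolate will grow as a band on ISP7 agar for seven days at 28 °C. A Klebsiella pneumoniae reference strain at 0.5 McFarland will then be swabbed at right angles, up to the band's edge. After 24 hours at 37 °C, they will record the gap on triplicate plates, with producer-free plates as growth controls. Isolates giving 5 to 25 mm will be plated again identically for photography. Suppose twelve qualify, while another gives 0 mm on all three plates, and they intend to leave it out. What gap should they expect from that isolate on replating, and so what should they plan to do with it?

A gap of 0 mm means that the Klebsiella grew right up to the band, so a dead inoculum or a swab that stopped short cannot explain it. Either would have left more bare agar. An unusually heavy inoculum could hide weak inhibition, but the suspension is standardized, and twelve other isolates gave usable gaps by the same method. One poorly grown band could also give a zero, though three matching plates make an isolated accident unlikely.

Could this isolate make an antibiotic that the test misses? It certainly could. Streptomyces change their secondary metabolism with the medium and the age of the culture, and seven days on ISP7 samples only one set of conditions. Klebsiella also has an outer membrane that excludes many compounds active against Gram-positive bacteria, and some compounds barely diffuse through agar. If the group were searching for new drugs, I would be reluctant to call the isolate inactive on this evidence.

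However, the photographs will be made with the same medium, the same timing, the same temperatures and the same test strain. Anything in those conditions that prevented a gap the first time will be there again. Small differences between batches of agar might shift the edge of growth by a millimeter or two, but the isolate would need to gain a full five to qualify, and nothing in the three plates suggests that it is close.

I also see little to lose by excluding it. The children need clear stretches of bare agar to lay a ruler across, and twelve isolates already supply those, with room for a few to photograph badly. Trying other media or test organisms would take at least eight more days and answer a question that the lesson does not ask.

I expect 0 mm again, or something too narrow to be useful, and I am quite confident of that for these conditions. They should leave the isolate out as intended and replate the twelve for photography.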